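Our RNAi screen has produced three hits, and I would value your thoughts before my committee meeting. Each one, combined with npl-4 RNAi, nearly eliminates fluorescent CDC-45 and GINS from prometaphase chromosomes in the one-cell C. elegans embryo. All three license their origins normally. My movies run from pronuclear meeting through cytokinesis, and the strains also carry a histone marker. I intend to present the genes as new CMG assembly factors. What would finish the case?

Call them initiation candidates for now. Knocking down an activator such as SLD-2 produces the same prometaphase picture, and your movies begin after the informative stage.

1. Repeat each RNAi with NPL-4 left intact. Add untreated embryos, dnsn-1 RNAi to show defective assembly, and mcm-10 deletion to show sluggish activation.
2. Catch embryos completing meiosis II and track the female pronucleus until its chromatin spreads out. Either defect postpones this, because it is driven by DNA unwinding.
3. During the delay, quantify GINS on the compact chromosomes against the nucleoplasm, with boundaries set by those controls.
4. Assign a hit to assembly when GINS is in the nucleus at normal levels but missing from the chromosomes. Provisionally assign it to activation when GINS stays on them, then confirm that CDC-45 accompanies it. Check that reporter, since mCherry can partly impair CDC-45.

For a hit showing no delay, verify depletion before drawing conclusions. Tell your committee that the three genes may fall into different classes.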